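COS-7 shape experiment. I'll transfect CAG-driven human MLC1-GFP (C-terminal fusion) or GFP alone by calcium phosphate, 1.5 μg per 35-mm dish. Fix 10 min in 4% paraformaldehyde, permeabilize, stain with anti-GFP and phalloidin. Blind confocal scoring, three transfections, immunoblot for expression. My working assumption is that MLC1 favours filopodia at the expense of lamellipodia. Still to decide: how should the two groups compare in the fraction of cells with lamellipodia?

Expression is unlikely to be limiting. Your 1.5 μg is roughly 2 × 10¹¹ plasmids for a few hundred thousand cells, ample even with inefficient uptake. Strong CAG expression could instead overload membrane trafficking and strand some MLC1-GFP in the ER. To erase the effect, though, very little could reach the surface in most cells, and the confocal images will show whether that happens. Rounded, extremely bright cells should be excluded by the same rule in both groups.

Timing also looks comfortable. Protrusions turn over in minutes, whereas expression builds over a day or two, so shape has time to adjust. Ten minutes in 4% paraformaldehyde normally preserves lamellipodia, and any loss should affect both groups. Calcium phosphate may transfect only roughly 10–40% of cells, but scoring GFP-positive cells individually avoids dilution by the rest.

If your assumption holds, a smaller fraction of MLC1-GFP cells should have lamellipodia than GFP-only cells, with more showing filopodia. The assumption does not fix the size of that difference. Score subconfluent cells with free edges at a matched time, around 24–48 hours, and judge shape from phalloidin, since membrane-bound GFP outlines thin protrusions better than soluble GFP does.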